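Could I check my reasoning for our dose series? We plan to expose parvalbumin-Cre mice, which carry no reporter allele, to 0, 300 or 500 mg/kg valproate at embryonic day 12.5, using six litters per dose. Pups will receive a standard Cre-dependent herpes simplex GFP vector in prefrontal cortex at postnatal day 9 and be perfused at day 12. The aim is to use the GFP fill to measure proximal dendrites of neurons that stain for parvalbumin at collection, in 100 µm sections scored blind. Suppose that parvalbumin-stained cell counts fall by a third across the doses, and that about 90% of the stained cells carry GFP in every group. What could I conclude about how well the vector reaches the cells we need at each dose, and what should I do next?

My first worry is circularity. Cre and parvalbumin depend on the same locus, which is only beginning to switch on in prefrontal cortex at this age. If valproate delays it, some cells could lack both stain and GFP, leaving coverage at 90% while they drop out of view.

But the stated target is neurons that stain at collection. Cells that never stain fall outside it, so the denominator is the right one. I just couldn't extend that coverage to all future parvalbumin neurons, or read the one-third fall as cell death.

Is three days too short? Herpes vectors express quickly, and the labelling itself shows that recombination occurred in time. Leaky expression would matter little because staining establishes identity. With only about a tenth of eligible cells unlabelled in each group, there is also limited room for the vector to select differently by dose.

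Could the injection or GFP alter the cells? A standard replication-defective vector over three days makes substantial toxicity unlikely away from the needle track, and every group receives it. Greater sensitivity after valproate is conceivable, but nothing here singles it out. Sectioning at 100 µm would truncate whole arbors, although it is reasonable for proximal dendrites.

I would conclude, with good confidence, that the vector labels about 90% of the cells you need in the sampled region at every dose, and I expect it to supply suitable fills. Go ahead with the blinded dendrite measurements, treating litter as the experimental unit. Report them as describing neurons that are parvalbumin-positive at day 12, alongside the reduced counts, since a dose difference could reflect which cells stain as well as how their dendrites grow.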